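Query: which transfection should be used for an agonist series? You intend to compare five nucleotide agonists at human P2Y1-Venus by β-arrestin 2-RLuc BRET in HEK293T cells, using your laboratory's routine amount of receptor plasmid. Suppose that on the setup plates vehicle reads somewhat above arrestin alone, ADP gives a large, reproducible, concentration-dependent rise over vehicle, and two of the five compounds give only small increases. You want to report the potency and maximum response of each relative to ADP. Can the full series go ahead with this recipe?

Yes. Keep the routine receptor amount and run the series.

Receptor expression becomes a problem when so much P2Y1 is present that arrestin is recruited before ligand addition and the agonist response disappears. The combination to watch for is a high baseline with a flat response to ADP, and that is when you would titrate the receptor plasmid down.

Here ADP produces a large, reproducible rise. The assay therefore has a working range for agonists, whatever accounts for the modest elevation in the vehicle wells. Small increases from two compounds, measured beside a strong ADP response, can be reported as weaker recruitment under these conditions. They give no reason to rebuild the transfection.

Use the same receptor and arrestin plasmid amounts throughout, and check that donor luminescence is consistent. Put vehicle, arrestin-only cells and an ADP curve on each plate, and read 15 minutes after addition. Subtract the vehicle ratio, fit each concentration-response curve, and report the EC50 and the maximum as a percentage of the ADP maximum on the same plate.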